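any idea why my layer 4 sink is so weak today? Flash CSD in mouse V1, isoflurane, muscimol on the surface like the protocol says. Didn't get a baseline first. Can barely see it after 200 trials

My best bet is the muscimol. Silencing cortex removes the recurrent excitation that supplies much of the sink, leaving a smaller thalamic component. At high concentrations it can also reduce thalamic release through GABA-B receptors. The thalamic axons may fire less too, though evidence is mixed, so check their rates before and after muscimol if you need to measure that input.

Deep isoflurane is next. If the LFP shows burst suppression, ease toward 0.7 to 1%, keeping the mouse unresponsive to toe pinch. Also check that the eye is clear and the flash triggers line up.

To separate these, record from untreated V1 in the other hemisphere, flashing the opposite eye. A strong sink there points to muscimol, which takes hours to wear off.

For today, smooth across about 100 µm and look 30 to 60 ms after the flash. Next time, take a baseline first, and consider adding the GABA-B antagonist SCH50911.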